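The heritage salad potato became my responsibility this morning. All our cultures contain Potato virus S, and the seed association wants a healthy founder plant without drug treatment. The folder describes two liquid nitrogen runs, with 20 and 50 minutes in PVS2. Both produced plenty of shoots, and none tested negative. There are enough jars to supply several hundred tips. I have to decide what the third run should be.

Plenty of shoots is the clue. Both treatments probably protected infected cells close to the meristem, and 50 minutes was only a moderate step past the optimum. I need just one plant and can afford to lose nearly everything. My target is an exposure long enough to bring regrowth after freezing down to about 3–5%.

Could I get there faster by underprotecting the tips? That lowers regrowth, but it does not tend to clear virus S. Could I skip the nitrogen? No, a long soak by itself leaves the infection. Perhaps osmotic and chemical injury add to the freezing damage, though that is conjecture.

I will excise 1 mm apical tips and preculture them in sucrose, first 0.3 M for 24 hours and then 0.7 M for 16. Pilot groups will get 120, 135 or 150 minutes of PVS2 at 22°C, closely spaced because the drop is abrupt. They will spend an hour on foil in liquid nitrogen, thaw in 1.2 M sucrose warmed to 40°C, and stay in it for 20 minutes at room temperature. Next come 0.6 M sucrose overnight and recovery medium, with the first week in darkness.

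When choosing the time, I must count organized shoots. A plate can look nearly half alive and yield almost no plants.

For the full run, suppose 4% regrow and 30% of those are clean. Their product is y = 0.012, and ln(0.05)/ln(1−y) says about 250 tips give a 95% chance of at least one founder. Those fractions are guesses, so I will prepare 320.

Every regenerant gets RT-qPCR at three months. Negatives go to the greenhouse for three more and are tested again. Neither the timing nor the target is well validated, so I will promise the association nothing until a plant passes twice.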